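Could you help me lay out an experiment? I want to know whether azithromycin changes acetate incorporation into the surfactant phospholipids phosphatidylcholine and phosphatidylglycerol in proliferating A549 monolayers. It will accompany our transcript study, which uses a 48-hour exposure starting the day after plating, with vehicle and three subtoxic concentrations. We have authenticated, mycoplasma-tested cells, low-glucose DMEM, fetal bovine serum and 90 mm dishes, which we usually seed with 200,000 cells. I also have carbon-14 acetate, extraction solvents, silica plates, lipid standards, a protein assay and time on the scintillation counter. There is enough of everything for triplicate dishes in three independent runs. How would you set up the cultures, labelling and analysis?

Your usual seeding should suit this experiment. With roughly daily doubling, 200,000 cells should still be subconfluent in a 90 mm dish at 72 hours, so crowding is unlikely to confound the comparison, and normalizing to protein will handle modest growth differences. Much of the acetate will become carbon dioxide, cholesterol or triglyceride, but neutral lipids run well ahead of phospholipids on silica. Some labelled phosphatidylcholine (PC) will be secreted, though probably too little during a short pulse to justify extracting the medium. A short pulse also limits the contribution of slowed degradation to the counts.

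The more serious risk lies in the phosphatidylglycerol (PG) spot. Azithromycin accumulates in lysosomes and can expand their lipid stores at subtoxic doses. These include bis(monoacylglycero)phosphate (BMP), an isomer of PG that is made from it, will also carry label, and can run close to it. Because PG is a small pool, a little overlap could mimic a dose-dependent rise in surfactant lipid. I cannot say how much BMP will be labelled, but replication would not expose the error.

Seed twelve dishes per run and treat the next day, matching the transcript study's medium and serum and keeping vehicle constant. Add acetate at about 1 µCi/mL to the existing medium for hours 44 to 48. Wash cold, scrape, reserve an aliquot for protein, and extract with chloroform and methanol. Separate the lipids in two dimensions, using chloroform/methanol/ammonia followed by chloroform/acetone/methanol/acetic acid/water, having first confirmed with standards that PG and BMP resolve. Scrape and count PC, PG and BMP separately. Report incorporation as disintegrations per minute per milligram of protein, averaging the triplicates and testing dose with the three runs as blocks.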